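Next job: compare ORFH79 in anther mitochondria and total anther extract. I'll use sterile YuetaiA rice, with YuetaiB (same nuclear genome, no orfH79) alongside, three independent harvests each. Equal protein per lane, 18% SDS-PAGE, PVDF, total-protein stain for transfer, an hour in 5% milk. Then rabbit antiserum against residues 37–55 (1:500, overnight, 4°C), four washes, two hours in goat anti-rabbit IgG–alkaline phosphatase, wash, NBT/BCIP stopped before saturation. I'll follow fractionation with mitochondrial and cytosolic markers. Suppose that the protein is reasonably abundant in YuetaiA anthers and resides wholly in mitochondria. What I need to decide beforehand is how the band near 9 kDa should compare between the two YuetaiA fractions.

At equal protein loading, the 9 kDa band should be stronger in mitochondria, because total extract dilutes ORFH79 with non-mitochondrial protein. Enrichment should roughly follow the mitochondrial marker.

Could the secondary antibody bind a rice protein of that size directly? YuetaiB shares the nuclear genome and gets the same antibodies, so such a band should appear there too. To mislead me, it would have to be both about 9 kDa and peculiar to YuetaiA, which is unlikely.

The prediction stands. I expect a strong band in YuetaiA mitochondria, a weaker one in YuetaiA total extract, and no corresponding band in either YuetaiB fraction.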